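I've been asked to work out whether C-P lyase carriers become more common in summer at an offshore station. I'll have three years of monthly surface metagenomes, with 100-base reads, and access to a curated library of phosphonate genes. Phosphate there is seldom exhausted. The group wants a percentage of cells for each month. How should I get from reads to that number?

I'll be recognising a type of cell by a small tag, in a community nobody has fully catalogued. Tags tend to have more owners than their validation revealed. CD14 identifies monocytes well enough in blood, but in liver some T cells carry it and get mistaken for them.

The tempting tag here is the catalytic gene phnJ, whose short matches probably include proteins doing other work. With phosphate available, true carriers may be few, and I could end up charting the seasons of the background.

Curation and tuned thresholds don't prevent this: phnJ can come out some ten times above phnI, which the pathway also requires, with a contrary trend. So I'll take phnI, phnJ and phnM, and confirm that they co-occur in reference genomes. Each count gets divided by length and mean copy number, then by length-corrected single-copy gene counts. I'll compare abundance and best-hit taxonomy month by month, recalculating without lineages that lack a subunit. I'll report a summer increase only if all three show it.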